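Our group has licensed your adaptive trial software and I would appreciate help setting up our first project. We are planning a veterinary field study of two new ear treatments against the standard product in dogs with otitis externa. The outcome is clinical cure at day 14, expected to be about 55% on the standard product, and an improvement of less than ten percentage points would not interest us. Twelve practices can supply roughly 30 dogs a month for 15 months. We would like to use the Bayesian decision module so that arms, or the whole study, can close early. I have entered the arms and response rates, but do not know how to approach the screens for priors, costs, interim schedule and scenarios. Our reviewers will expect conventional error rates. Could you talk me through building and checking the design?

Start by checking what 450 dogs can detect. With 150 per arm and 2.5% one-sided familywise error, power for a given treatment is roughly 35% for a ten-point gain, 70% for fifteen and over 90% for twenty. If detecting ten points is essential, you need about 440 per arm, which adaptation will not overcome.

1. For priors, use Beta(1,1) on every arm, then try a weak alternative centred on 55% as a sensitivity check.
2. For costs, set one dog to one unit and ten points as the worthwhile margin. Try wrong-decision penalties from several hundred to several thousand, raising the false positive penalty to cut error and the missed-benefit penalty to gain power.
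3. Schedule reviews after 150, 250 and 350 outcomes, keeping control open. Allow for about 15 dogs awaiting assessment and perhaps 10% lost.
4. For scenarios, set all arms equal at 45%, 55% and 65%, then make one or both treatments better by 10, 15 and 20 points.
5. Tune with 2,000 runs per scenario, starting with arm closure on and whole-study stopping off. Closing arms by expected loss can itself raise false positives, probably by freezing a lucky early result. Delay the first review until error meets your target, check power, and then tune the cost that governs stopping.
6. Confirm with 20,000 fresh runs per scenario. Report familywise error, power and average sample size beside a fixed design.

Simulate that fixed design first, since matching the figures above checks your setup, then tighten it slightly to leave some error to spare for closing arms. In the study itself, randomise within practice, blind the cure assessment and count each dog once, even with two affected ears.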